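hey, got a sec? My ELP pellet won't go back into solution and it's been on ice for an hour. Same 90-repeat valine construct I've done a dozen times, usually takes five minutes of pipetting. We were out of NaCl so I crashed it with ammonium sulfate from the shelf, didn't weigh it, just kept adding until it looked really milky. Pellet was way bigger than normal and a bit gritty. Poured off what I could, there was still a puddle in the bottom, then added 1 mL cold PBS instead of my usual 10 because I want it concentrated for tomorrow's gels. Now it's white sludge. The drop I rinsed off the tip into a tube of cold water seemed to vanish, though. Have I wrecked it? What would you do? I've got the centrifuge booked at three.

You almost certainly haven't wrecked it. That sounds like leftover ammonium sulfate, which lowers the transition temperature far more strongly than NaCl. With the puddle, probably some salt crystals (the grit) and only 1 mL of PBS, it's salty enough to keep the ELP out even on ice. The drop vanishing in cold water fits that nicely.

Here's what I'd do before three:

- Add ice-cold water to about 10 mL, pipette to break up the sludge and leave it on ice for 15 minutes. If it's still milky, go to 20 mL, then 40 if needed.

- At three, spin at 4 °C, around 15,000 g for 10 to 15 minutes, and keep the supernatant. Don't spin it while it's still milky white, or you'll pellet your ELP. A little haze or debris is fine, since that much salt brings down host proteins too.

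- To concentrate it, warm the supernatant to 37 °C. The leftover salt may be enough to cloud it, but if not, add ammonium sulfate to about 0.4 M (53 mg per mL). Spin warm for 10 minutes.

- Pour off, give it a quick second spin and pipette away every last drop. Then dissolve in 1 to 2 mL of cold PBS, allowing longer than usual at that concentration.

If you only have time for one spin, do the cold one and dialyse overnight against cold PBS. Dialysis is also your fallback if dilution doesn't clear it, and you can put the whole suspension in, leaving room for the bag to swell. Keep all pellets and supernatants until you've seen the gel.

You may not need to concentrate it at all, since a few micrograms per lane is plenty and your usual 10 mL probably gives you that. Getting the salt out matters more, as it makes lanes spread and smear.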